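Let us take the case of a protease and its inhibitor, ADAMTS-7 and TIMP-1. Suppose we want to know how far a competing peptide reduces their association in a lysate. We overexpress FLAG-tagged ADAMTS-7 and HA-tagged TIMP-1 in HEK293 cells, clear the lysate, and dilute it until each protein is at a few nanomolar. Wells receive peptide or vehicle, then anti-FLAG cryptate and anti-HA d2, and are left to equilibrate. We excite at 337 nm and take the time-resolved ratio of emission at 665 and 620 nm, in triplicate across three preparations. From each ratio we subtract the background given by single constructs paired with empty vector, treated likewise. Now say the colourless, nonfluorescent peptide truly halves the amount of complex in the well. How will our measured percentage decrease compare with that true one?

Your percentage will be accurate if the background-subtracted ratio is proportional to the amount of complex, so it is worth checking what could break that proportionality.

One possibility is signal from chance proximity or from the tags and antibodies themselves. Energy transfer needs separations below roughly 10 nm, whereas molecules at a few nanomolar are typically several hundred nanometres apart. Diffusion during the long cryptate lifetime adds little at these concentrations. FLAG and HA have no appreciable affinity for each other, and your single-construct controls capture donor bleed-through and antibody cross-binding. To pull a 50% decrease down to 40%, an unsubtracted, peptide-resistant signal would have to make up a fifth of your net vehicle reading, which is unlikely in cleared, dilute lysate.

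The other possibility is nonlinear detection. Antibodies may not label every tag, but the peptide leaves total tag concentrations unchanged, so approximately the same fraction of complexes carries both labels in each condition. Energy transfer also dims the 620 nm denominator, which could slightly exaggerate the decrease. However, with only some donors in doubly labelled complexes and modest transfer efficiency across two antibodies, I would roughly expect a shift of a few percentage points at most. The peptide itself adds no colour or fluorescence.

You should therefore measure a decrease of about 50%, matching the true one within ordinary assay error. Calculate it from the net ratios as planned, subtracting the background once from each.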